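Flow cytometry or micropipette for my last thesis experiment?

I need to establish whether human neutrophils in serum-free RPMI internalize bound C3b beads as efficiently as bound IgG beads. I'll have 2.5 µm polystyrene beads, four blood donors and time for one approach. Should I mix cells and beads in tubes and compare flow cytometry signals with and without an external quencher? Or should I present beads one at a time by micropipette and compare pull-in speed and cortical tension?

Go with the tubes. Speed and tension tell you what engulfment is like when it occurs, whereas your thesis question is how often a bound bead gets in.

For your coatings, that choice can change the conclusion. By pipette, the mechanics look similar. In suspension, most of the IgG beads associated with neutrophils end up inside, while more of the C3b beads stay on the surface. The pipette's longer, firmer contact might contribute, although coating dose and other conditions are candidates too, and the two readouts may not conflict at all.

Start by preparing beads with an Atto647-labeled oligonucleotide and getting the complementary quencher strand. Match the densities of C3b and IgG on the beads. Otherwise you won't be able to attribute a difference to the opsonin itself.

On each donor's day, run both coatings plus a tube without beads. Use ten beads per neutrophil and shake at 37°C for 25 minutes. Move the tubes to ice and halve each sample. One half gets quencher to 1 µM final, and its partner gets buffer. Wait ten minutes on ice, then fix and acquire. Run free beads with quencher as well, and make sure they go dark.

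For analysis, gate on neutrophils and subtract the no-bead mean fluorescence from each sample's mean. Divide the quenched value by its buffer partner. That ratio estimates the share of bound beads inside, so the coating that loses more signal has left more beads outside. You can back this up with confocal stacks.

Resist reporting percent positive as efficiency. Most neutrophils that bind C3b beads swallow at least one, and that single bead keeps them positive after quenching, no matter how many remain on the surface.

Book the cytometer, and plot the C3b and IgG ratios as a connected pair for each donor.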